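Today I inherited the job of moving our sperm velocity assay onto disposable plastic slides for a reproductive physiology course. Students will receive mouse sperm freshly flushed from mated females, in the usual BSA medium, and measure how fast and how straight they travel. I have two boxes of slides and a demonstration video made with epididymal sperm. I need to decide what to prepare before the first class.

That video cannot reassure me, because epididymal sperm seldom stick. After ejaculation, most mouse sperm fasten to glass by the head despite BSA, dragging down measured progression. Whether this plastic does better is unknown. I will load a fresh uterine sample alongside a glass control and count motile cells whose heads are held, even briefly. If much over a tenth are held on plastic, I will try chambers coated on both faces with dried 0.5–1% agarose and retest. The class gets whichever surface frees the heads without weakening the tails.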